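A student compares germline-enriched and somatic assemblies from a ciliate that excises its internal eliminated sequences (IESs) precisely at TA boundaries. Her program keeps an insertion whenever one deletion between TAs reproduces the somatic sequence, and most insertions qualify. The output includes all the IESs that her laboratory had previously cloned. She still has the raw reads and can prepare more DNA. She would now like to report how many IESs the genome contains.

**Question 1. Why might her total be low, although every cloned IES was found?**

Her program equates one gap with one element. If just one or a few retained bases separate two IESs, the aligner merges them. Deleting from the first TA to the last also takes away the spacer and one retained TA, so the candidate generally fails and she loses two elements. A small cloned set may contain no such pair and so cannot rule this out.

**Question 2. What should she do before reporting a number?**

Above all, she should test the failures as pairs. She first reruns the local realignment with every equivalent gap position, storing unsuccessful candidates. Separately, she finds somatic positions with surplus read-alignment ends. She leaves TA out of that search so that finding it at almost every site checks the calls. She then compares the lists and recovers a rejected insertion, or makes a local assembly, for each site seen only in reads.

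At every unresolved junction, she looks for two nearby somatic TAs and for the same TAs and spacer within the germline segment. She tries spacers from a single base up to the shortest that her aligner dependably resolves. She counts two IESs when both parts are bounded by TA, both meet her confident set's minimum length (about 26 bp in Paramecium, with one TA included), their lengths add up to the net insertion, and deleting both gives exactly the somatic sequence. She flags any site that splits in several ways.

**Question 3. How far can she trust the revised count?**

Splitting has not been benchmarked, and short motifs recur by chance in AT-rich DNA. She needs reads crossing each spacer and the outer junctions, plus sequenced amplicons from a sample of discordant sites in newly prepared DNA. The original shortfall is probably a few percent, though the share due to pairs is uncertain. Nested IESs need their own tally because they leave no separate somatic junction. Finding them takes excision intermediates or a line that keeps the outer element.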